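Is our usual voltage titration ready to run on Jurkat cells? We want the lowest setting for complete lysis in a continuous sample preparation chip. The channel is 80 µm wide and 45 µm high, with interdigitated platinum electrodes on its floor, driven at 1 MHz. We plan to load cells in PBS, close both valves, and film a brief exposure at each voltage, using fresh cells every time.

Best answer: Most people would ask about bubbles, but at 1 MHz the polarity reverses too quickly for much electrolysis.

My concern is that you are applying a patchy treatment to objects that it can also move. If it drives them into its own weak spots, and nothing carries them out, they receive far less than the setting implies.

Your field peaks at the electrode edges. In saline at this frequency, negative dielectrophoresis, a push towards weaker field, parks stationary red cells over the electrode centres. They survive there at voltages that destroy flowing cells, which must cross edge after edge. Jurkat cells are larger and may lyse before they escape, but I would suspect the same behaviour. Closing the valves could then give you an inflated threshold, or persuade you that a good chip doesn't work. Survivors lined up along the electrode centres would be the sign.

So change the plan and titrate with the pump running. Start at 20 µL/hr, about 1.5 mm/s in your channel, and confirm that intact cells exit with the power off. Apply your highest voltage, wait several transit times, and film both ends. Lysis is complete when cells keep entering, none leave, and none accumulate over the array. Switch off to see them return, let the chip cool, and step down by about 1 V until survivors emerge. Reject runs with the outlet approaching 50 °C, and confirm clearance by counting the effluent. Then repeat at other speeds, and report each minimum voltage with its speed and geometry.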